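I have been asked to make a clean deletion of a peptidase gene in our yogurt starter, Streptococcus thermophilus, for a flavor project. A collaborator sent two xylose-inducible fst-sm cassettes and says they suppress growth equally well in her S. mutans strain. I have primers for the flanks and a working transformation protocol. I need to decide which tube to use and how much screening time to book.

My first thought is to take either tube and expect slightly weaker killing. But a tie in her host tells me little about mine. The repressor variants XylR(A7S) and XylR(A7T) tie in S. mutans, while only A7T gives useful selection in S. gordonii, a roughly thousandfold difference from one residue. Neither figure predicts a dairy strain, so I must allow for both tubes failing outright.

I will sequence the repressor, promoter, ribosome binding site, and toxin gene in each, since cassettes can pick up mutations during construction. I will also check our genome and plasmids for a matching antitoxin.

Then I will put each distinct variant into the peptidase locus and plate dilutions of several clones with and without xylose. Dividing CFU/mL without xylose by CFU/mL with it gives me R. I want at least 1,000, with normal uninduced growth, because leaky killing favors suppressors.

If R sits near one, I need another variant, and a second locus will help separate host from site effects. I will book screening time once I have R.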